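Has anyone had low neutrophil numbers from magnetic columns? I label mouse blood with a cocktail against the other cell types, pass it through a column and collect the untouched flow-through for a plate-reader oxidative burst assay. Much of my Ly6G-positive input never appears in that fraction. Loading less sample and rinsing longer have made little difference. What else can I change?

Elute the retained fraction and stain it, along with your input, for CD41 and Ly6G. Many double-positive events would suggest that neutrophils are being held back through platelets bound to them. This can affect negative selection on columns just as in tubes, and neither rinsing nor a low-speed spin pulls the partners apart.

The remedy comes before the bleed. Under an approved protocol, clear the donor's platelets with roughly 2 µg/g of intravenous anti-GPIbα, allowing several hours to a day. CD41 counts should show less than a tenth remaining. Be gentle because of the bleeding risk, and monitor any human FcγRIIA mice for shock or thrombosis.

Then run anticoagulated terminal blood from depleted and isotype-treated animals on parallel columns. For each, divide flow-through neutrophils by input neutrophils. A gain of two- to threefold is possible, although it rests on little evidence and may vary with cocktail and anticoagulant. Check that purity, viability, CD62L, CD11b and the burst response hold up. Avoid this approach if your question involves native complexes or requires that donor's platelets.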